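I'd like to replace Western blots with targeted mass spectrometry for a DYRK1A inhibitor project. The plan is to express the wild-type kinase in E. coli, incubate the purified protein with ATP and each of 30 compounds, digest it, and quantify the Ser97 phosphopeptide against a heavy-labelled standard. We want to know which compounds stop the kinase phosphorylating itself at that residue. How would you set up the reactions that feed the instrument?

Most people would start with purified wild type and trust the instrument to find the signal. But Ser97 is phosphorylated during folding, and purified wild type gains essentially none with ATP, even after cold expression or phosphatase treatment. You would be precisely measuring phosphate acquired before the compounds arrived.

Change the protein to Y319E, which does gain Ser97 phosphate, probably because glutamate mimics a phosphotyrosine needed first. Express it in Rosetta(DE3)pLysS from a cold-shock vector, with 1 mM IPTG for 24 hours at 6 °C, so that it starts low in p-Ser97. Purify through its Twin-Strep and GST tags, leaving it on the glutathione beads.

At 37 °C, give it 30 minutes with compound, 30 more with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Wash and digest, then normalise the phosphopeptide to total kinase. With vehicle and no-ATP reactions in every batch, calculate activity as (compound − no ATP)/(vehicle − no ATP).

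Treat mutant potencies as provisional, and confirm your hits on wild type by adding compound before cell-free translation.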